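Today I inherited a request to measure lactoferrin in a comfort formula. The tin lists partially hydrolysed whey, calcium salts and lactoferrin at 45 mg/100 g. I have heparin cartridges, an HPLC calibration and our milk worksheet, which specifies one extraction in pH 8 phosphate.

The partially hydrolysed whey catches my eye. Recovery from such formulas varies widely between labs, nobody has established why, and my calibration cannot reveal losses. I'll test a spiked portion first, extracting twice in warm phosphate.

If I recover under 90%, I'll move to pH 6.0 phosphate and add 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, to free the protein and favour capture. Being below 100 mg/100 g, I'll allow two or three extractions. The recipe has only one lab behind it, so I'll retest recovery.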